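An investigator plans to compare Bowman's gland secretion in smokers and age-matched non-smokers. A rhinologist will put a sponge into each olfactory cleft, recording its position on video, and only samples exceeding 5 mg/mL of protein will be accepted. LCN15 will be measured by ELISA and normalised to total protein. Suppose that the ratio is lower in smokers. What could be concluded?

Normalised LCN15 declines with age, but matching deals with that.

The weakness is that both quality checks concern where the collector sat and how much it held. If a sparse tissue lies among more abundant secreting tissue, a sample can pass both while consisting largely of background. A change in that background then moves the ratio just as a change in the target would.

Because olfactory mucosa is patchy and deep, these sponges probably collect mainly respiratory mucus. If smokers produce more of it, their ratio could fall with no change in the glands. One could conclude only that their sponge fluid contains less LCN15 per unit protein.

A claim about the glands needs a sample of demonstrated origin. The better default is head-down lavage, which gives roughly tenfold greater LCN15 enrichment, though the supporting data are few. Volunteers kneel with the forehead on the floor, receive 1 mL of saline at 37°C in one nostril, and stand after one minute to drain it into a tube for immediate freezing. The protein threshold should be dropped, as it would reject good lavages. In both groups, origin should be assessed by dividing the sample's LCN15-to-protein ratio by that of respiratory mucus from a nostril sponge.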